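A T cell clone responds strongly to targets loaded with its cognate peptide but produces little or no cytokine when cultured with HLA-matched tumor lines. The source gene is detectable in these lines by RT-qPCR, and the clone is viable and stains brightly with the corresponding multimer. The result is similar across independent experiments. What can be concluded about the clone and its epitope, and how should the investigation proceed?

The clone is functional and peptide-specific, but natural presentation of its epitope is unproven. Transcript doesn't guarantee presentation, and bright multimer staining doesn't guarantee sensitivity. I would test three explanations:

- Avidity may be too low for endogenous peptide levels. Titrate peptide from 10 µM to 1 pM. A half-maximal response requiring over roughly 100 nM favors seeking a better clone.
- The epitope may be scarce or never generated. Confirm the protein, then express full-length antigen or a minimal epitope minigene in HLA-matched cells. Recognition of only the minigene implicates processing.
- The tumors may present poorly. Check allele-specific surface HLA, pulse them with peptide, and retest after 48 hours of IFNγ.

Also measure killing or, for a CD8 clone, CD107a degranulation. Both generally need less antigen than cytokine production, so they can reveal weak recognition. If results remain ambiguous, use targeted mass spectrometry of HLA-eluted peptides before abandoning the epitope.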